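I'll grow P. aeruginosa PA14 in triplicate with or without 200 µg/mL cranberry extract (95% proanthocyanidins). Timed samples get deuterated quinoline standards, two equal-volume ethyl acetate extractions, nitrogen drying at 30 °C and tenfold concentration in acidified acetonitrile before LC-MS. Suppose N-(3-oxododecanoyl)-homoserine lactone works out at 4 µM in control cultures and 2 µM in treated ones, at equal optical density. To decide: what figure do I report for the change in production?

Let's follow one signal molecule out of the cell. In treated broth it meets proanthocyanidins, roughly 0.7 mM in flavanol units, and may stick to them loosely. Our quinoline standards wouldn't necessarily track that. But then ethyl acetate arrives, and its twelve-carbon chain strongly favours the solvent, so free molecules leave and bound ones dissociate to replace them. With a rough partition ratio of 100 or more, halving recovery over two extractions would require over 99% to stay bound in the water. That is implausible for a small neutral lipid with a tannin that also has protein to bind.

While it waits in the culture, its lactone ring can open as the medium turns alkaline. Losing an extra half would take a sustained pH difference of a few tenths of a unit or more, which so little extract is unlikely to cause at equal growth. Once in ethyl acetate it is protected, and drying at 30 °C and redissolving in acidified acetonitrile leave it intact.

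Finally, it reaches the ion source. Some small cranberry phenolics will have come along, but on a usual reversed-phase gradient they elute well before it, so twofold suppression is unlikely too.

We can report about a 50% reduction in net 3-oxo-C12-homoserine lactone production, from 4 to 2 µM at equal optical density, stating the sampling time and using culture concentrations with the tenfold enrichment divided out.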